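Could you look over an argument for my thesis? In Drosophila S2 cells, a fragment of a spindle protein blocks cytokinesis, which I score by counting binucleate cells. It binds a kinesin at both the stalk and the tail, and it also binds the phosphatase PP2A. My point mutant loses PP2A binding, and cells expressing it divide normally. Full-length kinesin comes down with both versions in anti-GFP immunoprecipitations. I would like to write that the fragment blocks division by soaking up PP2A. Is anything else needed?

So far you can write that the block depends on that residue. Your mutant could have let go of the stalk while hanging on by the tail, or the reverse, and the blot might look the same. Division could then have recovered because the fragment no longer occupies part of the kinesin.

Put your effort first into six immunoprecipitations. Cross your original and mutant fragments with full-length kinesin, kinesin missing the stalk site and kinesin missing the tail site. Run inputs and GFP-only controls alongside. Use the plasmids from your cytokinesis experiment, since the mutation might behave differently in a smaller domain. You are looking for a deletion that comes down with the original fragment but not with the mutant. If neither fragment recovers a deletion, that pair tells you nothing about selectivity.

Suppose the stalk contact turns out to be lost. I would then mutate the tail-binding surface in the original fragment and count binucleate cells. If division still fails, your earlier control was reporting a contact the block does not need. That would still leave both stalk binding and PP2A as candidates.

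To separate them, trim the fragment and test every piece for kinesin binding, PP2A binding and failed division. An inhibitory piece that cannot bind PP2A would count against your model, although it would not exclude a contribution from PP2A in the longer fragment.

Last, replace the endogenous kinesin with the stalk-site deletion and see whether the cells become resistant, using full-length replacement for comparison. This only works if the deletion supports a measurable amount of division. Check an unrelated PP2A-dependent event too, since a general shortage should affect it.

If both contacts survive in the mutant, you can attribute the block to the PP2A interaction. Otherwise, say that two interactions were lost together and either or both may be needed. Avoid claims about affinity or direct binding, which overexpression pull-downs cannot support.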